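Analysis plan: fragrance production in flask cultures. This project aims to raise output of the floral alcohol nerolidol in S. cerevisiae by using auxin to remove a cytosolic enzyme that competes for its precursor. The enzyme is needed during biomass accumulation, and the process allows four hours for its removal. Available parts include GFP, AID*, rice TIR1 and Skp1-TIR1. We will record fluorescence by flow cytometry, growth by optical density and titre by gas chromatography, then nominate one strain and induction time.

The receptor will be chosen by weighing speed against preservation of the uninduced enzyme. We will not assume that tethered Skp1 strengthens degradation, as ligase assembly and fission yeast practice would suggest. In budding yeast the fusion can be slower, needing about three hours in the cytosol, while leaving the baseline nearly intact. Plain TIR1 acts sooner but may remove about a third of the target during growth. The fusion is therefore our provisional choice. Because the evidence covers only reporters under few conditions, both will be tested.

1. We will tag a terminus not required for activity and consider a Cup1 cap on the degron's outer end to limit basal loss. Other caps will not be assumed equivalent.

2. The identical tagged enzyme will be paired with plain TIR1, the fusion or no receptor. Both receptors will use the same medium-strength promoter, because strong expression increases leak.

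3. From background-subtracted fluorescence without auxin, we will calculate leak = 1 − F(receptor)/F(no receptor). This reference separates receptor activity from the tag's own effect on signal.

4. All three strains will receive 1 mM NAA in early log phase, and F(t)/F(0) will be recorded every 30 minutes for four hours. The receptor-free curve will show any decline caused by NAA alone. Nuclear targets, if added later, will initially be sampled every few minutes.

5. We will retain the least leaky design that removes at least 95% of the signal within four hours.

6. Its uninduced enzyme abundance, growth and titre will be compared with those of the untagged parent. Normal growth alone will not establish that the tag is harmless.

7. Induction will be tested before and after the diauxic shift. Early removal of a competing enzyme is likely to help, but stopping growth before the production pathway is active can sharply reduce output. Final titre across independent cultures will decide the timing.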